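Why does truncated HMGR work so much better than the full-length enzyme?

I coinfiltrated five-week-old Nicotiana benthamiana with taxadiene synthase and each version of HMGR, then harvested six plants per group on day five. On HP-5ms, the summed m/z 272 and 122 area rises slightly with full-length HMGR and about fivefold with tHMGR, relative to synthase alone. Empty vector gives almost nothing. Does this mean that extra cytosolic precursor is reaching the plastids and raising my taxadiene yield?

Best answer: That pattern can appear with no extra taxadiene. Both enzymes raise an endogenous compound in this species, tHMGR much more strongly. It shares m/z 272, 257, 122 and 107 with taxadiene and precedes it by around 0.1 minute on your column, so they can look like one peak. Rule that out before proposing transport into plastids.

The decisive addition is each HMGR expressed with no synthase. More replicates or empty-vector plants won't help, since the HMGR treatment produces the extra signal.

Scan all groups from m/z 30 to 300 and extract 218, 203, 175 and 147. If these rise just before taxadiene, and the early spectra resemble the HMGR-only samples instead of a taxadiene reference, you have the endogenous compound.

Next, tune the oven program or swap columns until a blend of tHMGR-only and synthase-only extracts resolves, and reintegrate. A real gain must show in the separated peak, which must match taxadiene's complete spectrum and need the synthase. If separation fails, say the effect is undetermined instead of subtracting the control.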